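A cell biologist naturally assumes that wells given no drug are unstimulated. Yet neuron-like PC12 cells equipped with the D1 dopamine receptor extend fibers unprompted, probably by responding to dopamine that they secrete. An effective drug can then seem to add little.

A plant biologist may likewise aim a methylating enzyme at DNA introduced into a leaf and see no change, although that DNA's activity depends on methylation. The leaf has probably methylated it already. Wherever the host performs the treatment first, the experimenter underrates it.

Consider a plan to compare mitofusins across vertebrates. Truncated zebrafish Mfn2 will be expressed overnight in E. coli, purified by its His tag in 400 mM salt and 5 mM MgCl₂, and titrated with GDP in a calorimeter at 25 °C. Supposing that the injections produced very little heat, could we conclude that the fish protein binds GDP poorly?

Again the host possesses what we intend to add. Bacterial nucleotide could fill the binding sites, much as the leaf's methyl groups would fill theirs, and tight binding would then masquerade as weak binding. The conclusion would be unsafe.

Truncated human MFN2 retains host nucleotide and is largely dimeric under these conditions. Whether the fish protein does so needs testing, by HPLC of a denatured sample and by light scattering. If it is loaded, try the method that empties the human protein. Exclude magnesium while using 1 M NaCl for lysis and Ni-NTA and 800 mM for overnight dialysis. Add 150 mM KCl and 5 mM MgCl₂ only at gel filtration. Establish that the product is a stable, nucleotide-free monomer, and then repeat the titration.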